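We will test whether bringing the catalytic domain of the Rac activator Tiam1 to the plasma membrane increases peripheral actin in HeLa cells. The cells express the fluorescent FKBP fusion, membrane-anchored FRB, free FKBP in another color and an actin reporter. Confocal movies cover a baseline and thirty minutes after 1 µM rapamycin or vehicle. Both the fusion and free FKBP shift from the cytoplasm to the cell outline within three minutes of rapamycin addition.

These movies arise as rapamycin links diffusing FKBP to anchored FRB, concentrating the attached protein at the membrane while the reporter shows how actin responds. They can mislead when the protein is held on actin filaments, as full-length DAAM1 appears to be. In that case free FKBP moves while the fusion stays behind, and a latrunculin pulse is needed to release it. Here both arrive within minutes, so delivery has succeeded and we will analyze the rapamycin movies as recorded.

For each cell, we will treat the outer 1 µm as membrane and divide its mean intensity by the mean cytoplasmic intensity, separately for the fusion and actin. We will align traces to drug addition and compare changes from baseline between rapamycin and vehicle. We will also plot each region by itself, since a dimming cytoplasm can raise the ratio without any gain at the edge.

An increase in edge actin beyond that with vehicle will indicate that recruitment promotes actin accumulation there. It will not show that the domain polymerizes actin itself.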